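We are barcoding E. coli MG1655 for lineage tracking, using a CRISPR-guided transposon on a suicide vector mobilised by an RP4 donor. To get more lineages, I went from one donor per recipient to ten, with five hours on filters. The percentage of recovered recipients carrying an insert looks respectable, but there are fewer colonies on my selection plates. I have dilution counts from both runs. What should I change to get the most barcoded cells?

A standard suicide vector lacks the entry-exclusion gene that natural RP4 uses to limit further mating with its new host. Excess donors therefore engage the same cells repeatedly and can kill them, which is called lethal zygosis. Your percentage misses this because it counts only survivors.

1. Add trbK to the delivered DNA, with an E. coli promoter and ribosome-binding site. This is the change that matters most, and it takes only a few hundred bases.
2. Start with it inside the transposon. It will persist and could affect lineage fitness or later RP4 matings, so also try it on the backbone, where protection should be transient but is unproven.
3. Run these and the original vector at 1:1 and 10:1 in triplicate, with equal recipient inputs and mating times.
4. Counterselect donors and count total and barcoded recipients. Survival equals viable recipients divided by those on a donor-free filter. A drop at 10:1 that trbK reverses supports the diagnosis.
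5. If losses continue, shorten the mating or use fewer donors. Once survival holds, tune transposase expression and confirm the gain by counting unique barcodes.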